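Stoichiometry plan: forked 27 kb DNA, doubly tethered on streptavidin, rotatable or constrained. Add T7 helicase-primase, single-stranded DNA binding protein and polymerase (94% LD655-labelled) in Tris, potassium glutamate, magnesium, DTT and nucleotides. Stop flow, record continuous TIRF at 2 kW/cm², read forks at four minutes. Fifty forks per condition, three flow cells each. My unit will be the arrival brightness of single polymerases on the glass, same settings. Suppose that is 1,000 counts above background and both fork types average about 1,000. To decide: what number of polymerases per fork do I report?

The arithmetic gives 1,000/1,000, divided by 0.94, or about 1.1 polymerases per fork. That is a count of polymerases only if the dyes at the fork are still intact. The unit comes from freshly arrived molecules, whereas the forks are read after four minutes of continuous illumination.

At 2 kW/cm², a red dye with an absorption cross-section approaching 10⁻¹⁵ cm² is excited roughly a few million times per second, or around a billion times in four minutes. LD655 is relatively photostable, but even a generous allowance of ten to a hundred million excitations gives a lifetime of only seconds to tens of seconds. The buffer also has no oxygen scavenger. Any polymerase that has stayed at the fork for a minute or more is probably dark.

T7 polymerases exchange with solution, so fresh dyes can keep arriving and sustain a steady signal. That signal reflects the balance of arrival, departure and bleaching. One rapidly exchanging polymerase could give 1,000 counts, but so could several longer-lived ones with only the newest still fluorescent. Sharing the illumination does not rescue the comparison between fork types, because extra polymerases retained at one type would be precisely the ones that go dark. More forks or flow cells would not remove this bias.

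I should measure the bleaching lifetime of immobilised polymerases in this buffer, then let replication run for four minutes with the red laser off and use the first frame from previously unexposed fields, calibrated at the same settings. Subsequent bleaching steps can provide a cross-check.

From the present design I can report only about one unbleached polymerase per fork, which is a lower bound. The total number, and whether it differs between rotatable and constrained forks, must come from the first-frame measurement.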